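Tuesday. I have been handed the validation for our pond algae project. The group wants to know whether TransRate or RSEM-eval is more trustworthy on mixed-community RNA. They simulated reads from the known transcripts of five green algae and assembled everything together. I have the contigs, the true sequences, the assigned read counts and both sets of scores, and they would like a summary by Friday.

My first impulse is to correlate each score with accuracy and pick the larger number. But both tools allocate shared reads probabilistically, so a good contig contained in a longer one may end up with none and score at the very bottom. That is fair as a verdict on redundancy, which my accuracy measure won't see. If there are many such contigs, they could choose the winner for me. I need the comparison with them and without them.

I'll get accuracy first, from reciprocal best alignments. With P as correct bases per contig length and R as correct bases per transcript length, F is 2PR/(P + R). Contigs without a partner get their own count, as they aren't necessarily wrong.

Then I'll plot both scores against F and look for a low band running out to high accuracy. My flags will be the minimum value for TransRate and zero or below for RSEM-eval, though I must test that cutoff against the read counts. I can clamp negative values for the figure, but the statistics get the originals.

I shouldn't assume the cause. Are the accurate flagged contigs really almost without reads, and really inside other contigs? Some of the band could be true misassemblies.

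After that come two rounds of Spearman correlations, with average ranks for ties. Round one takes all matched contigs. Round two omits anything flagged by either tool, keeping the rows identical for both. I can't present round two by itself, since I selected it using the very scores I'm evaluating.

Friday's table will give each round's contig count, two correlations, and their difference with a paired bootstrap interval, plus my rules and how many contigs each tool flagged. If the rounds agree, I'll name a winner, though one assembly won't establish it generally. If they don't, I'll say the answer turns on the bottom-scored contigs.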